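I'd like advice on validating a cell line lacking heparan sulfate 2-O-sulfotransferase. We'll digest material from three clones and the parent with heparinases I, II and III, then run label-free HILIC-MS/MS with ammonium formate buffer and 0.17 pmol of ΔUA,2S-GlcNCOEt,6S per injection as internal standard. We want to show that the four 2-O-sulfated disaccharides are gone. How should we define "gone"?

You want to demonstrate an absence while putting a close imitation of the missing thing into every tube. An added reference doesn't go away when the biology does. Any trace it leaves in a neighbouring channel, easily overlooked in a rich sample, becomes the entire reading in an empty one.

Among your four, ΔUA,2S-GlcNAc,6S differs from the standard by a single CH₂. A true knockout could seem to lose three products and retain that one. You might discard a good clone, or go looking for a compensating enzyme.

The standard can impose a detection floor on this disaccharide, which may need some ten times more material than the others, the trisulfated species included. Contamination with the N-acetyl compound would explain this, but hasn't been demonstrated.

Define "gone" separately for each analyte, against replicate blanks containing internal standard alone. Inject those before the parent or any concentrated calibrant. Try several spike levels, keep the smallest that integrates precisely, and use it everywhere. Calibrate area ratios with several points from 0.025 to 0.25 pmol, estimate the detection limit as 3.3 times the blank ratio's standard deviation divided by the slope, and check it with low standards. Where a clone can't be told from the spiked blank, write "not detected" and give that disaccharide's own limit.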